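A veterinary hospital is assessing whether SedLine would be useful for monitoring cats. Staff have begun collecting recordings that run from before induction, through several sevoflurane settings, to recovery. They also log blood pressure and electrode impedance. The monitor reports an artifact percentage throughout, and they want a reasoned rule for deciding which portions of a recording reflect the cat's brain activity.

Most people would first set an artifact threshold and keep whatever falls below it. That assumes flags are unrelated to brain state, so consider how the signal arises.

The electrodes record cortical activity, plus muscle and movement signals, plus background noise. Awake, the second component is large, and moderate artifact is expected. During continuous anesthetic EEG, the first dominates, and artifact should almost vanish. During heavy suppression, both shrink, leaving mostly noise, which the monitor might read as either suppression or interference.

This mechanism is untested, but SedLine does sometimes flag flat EEG in motionless dogs. Their average artifact at peak suppression can be several times the awake value under sevoflurane, yet below it under isoflurane or propofol. The difference is unexplained, the evidence is sparse, and cats may behave differently.

It follows that high artifact cannot establish movement, and low artifact cannot exclude heavy suppression. The components must be examined separately.

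1. Predict movement and suppression individually for each setting.
2. Export raw EEG with artifact, suppression ratio and muscle activity. Use the first cats as pilots to locate heavy suppression and see whether it attracts flags.
3. Summarize by cat and setting before averaging, since scatter at depth may be wide.
4. Plot artifact against suppression and muscle activity for each cat, treating none as a substitute for another.
5. Above all, read the flagged waveforms. Near-flatness with little muscle activity and acceptable impedance suggests suppression and calls for checking dose and blood pressure. Strong muscle activity suggests movement, and poor impedance suggests faulty contact.
6. Reject nothing solely for its artifact percentage, because losing flat periods lowers the apparent suppression. Tabulate losses by setting, and compare results with and without exclusions.

The reasoning yields two checks. If suppression causes the flags, they should recede when continuous EEG resumes with the electrodes undisturbed. Your own ratio, 100 × suppressed time / total time, will also show whether the monitor is undercounting suppression.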